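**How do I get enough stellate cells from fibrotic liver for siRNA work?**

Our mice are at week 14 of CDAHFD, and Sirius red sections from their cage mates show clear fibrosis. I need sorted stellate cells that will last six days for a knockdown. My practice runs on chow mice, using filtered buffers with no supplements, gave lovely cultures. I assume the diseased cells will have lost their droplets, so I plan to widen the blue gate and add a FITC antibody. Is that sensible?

**Accepted answer**

Fix your buffers first, or you may have nothing to transfect. Clean practice runs show that your handling is good, but a CDAHFD liver can bring its own bacteria, most likely by translocation from the intestine, and spoil one preparation after another.

Everything after the EGTA flush should contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. That includes enzymes, washes, gradient, stain and sort buffer. This does not guarantee sterility, so the medium needs antibiotics as well. Their effects over a week are untested, so dose controls equally. Rehearse with one diet mouse, one chow mouse and a well of buffer, looking for bacteria every day. If only the diet well turns, test the liver by 16S qPCR.

For digestion, run 50 mL of 375 U/mL collagenase I with 2 U/mL dispase through the liver at 6 mL/min. Give the minced tissue 25 minutes at 37°C, centrifuge for 15 minutes at 600 g, and discard the floating fat. Use PBS for the wash before Nycodenz, because Gey's can cost you cells.

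Fibrosis does not simply mean droplet loss here. Around a third of the recovered cells will be swollen with droplets and will autofluoresce green under the 488 nm laser. That makes FITC unreliable, and a wide blue gate would pool them with blue-only quiescent cells. Draw a green gate using chow cells as the negative.

These cells break easily, so use a 100 µm nozzle at 25 psi and finish the same day. Put 561 nm side scatter on a linear axis and inspect test sorts for distinct droplets. Medium scatter should give about twice the intact fraction of high scatter. Trust a hemocytometer over the inflated sorter count, and plan on a couple of hundred thousand cells per liver.

Finally, stain for CD45, F4/80 and desmin together. The cells look stellate, but their expression profile also fits macrophages.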